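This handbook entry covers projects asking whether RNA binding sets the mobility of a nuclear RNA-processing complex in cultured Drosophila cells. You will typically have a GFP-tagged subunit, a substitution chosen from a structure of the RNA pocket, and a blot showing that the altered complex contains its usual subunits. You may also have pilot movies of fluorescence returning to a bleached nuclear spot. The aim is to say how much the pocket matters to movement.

1. **Test association with outside partners.** Affinity-purify wild-type and mutant complexes through a shared subunit. Blot for the other subunits and likely slow endogenous partners, such as RNA polymerase II. Compare partner signal per recovered complex across replicates. This step matters most, because an intact complex that loses such a contact can move several times faster and falsely implicate the pocket. By comparison, tripling mass slows free diffusion only about 1.4-fold.

2. **Confirm the intended defect in your construct.** Measure RNA binding directly and assay the processing that depends on it, alongside wild type. A reportedly inactive mutant may retain activity, in which case normal mobility excludes nothing.

3. **Choose a mutant that passes both tests.** Add an independent one if affordable, since blots cover only the partners you thought of.

4. **Tag a subunit you are not mutating.** Every variant then carries the same label. Include free GFP and, if available, a fast subassembly to show how untethered material behaves.

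5. **Collect recoveries.** Start by bleaching about 1.4 µm² and imaging every 0.4 seconds for 30 seconds. Aim for about 30 cells over three transfections. These settings come from mammalian cells, so check that yours capture both the rise and the plateau.

6. **Calculate mobility.** Divide (spot − background)/(reference − background) by its prebleach mean to correct for fading and brightness. For a uniform circle of radius w, the apparent diffusion coefficient is about 0.22w²/t½, where t½ is the half-recovery time. Plot every cell, because unusually fast ones may lack a subunit.

7. **Interpret only validated mutants.** Consistent acceleration with partners retained supports a role for RNA binding. Normal movement suggests that it is not a major determinant, although a change in a small active fraction could be hidden in the average. If verified mutants disagree, suspect a second defect in the one that changed.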